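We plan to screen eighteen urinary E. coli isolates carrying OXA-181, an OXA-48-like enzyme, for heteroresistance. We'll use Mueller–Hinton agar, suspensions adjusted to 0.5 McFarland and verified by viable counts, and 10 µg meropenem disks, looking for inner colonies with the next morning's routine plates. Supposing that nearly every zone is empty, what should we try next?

Most people would suspect a thin inoculum, but your viable counts cover that.

I'd look instead at scoring a rare, stressed minority on a schedule made for thriving cells. Until enough time passes, something that grows slowly is indistinguishable from something dead. Certain Toxoplasma repair mutants, for instance, survive atovaquone but need about twelve days to clear visible patches in host cells, so the usual week writes them off.

Your equivalents of those patches are colonies within the zone. Counting them only next morning could understate heteroresistance, because in OXA-48-like producers they can be absent at 20 hours and visible at 40. The evidence for that timing is thin, and some producers stay clear.

So try the same plates again. Record diameters and take photographs at 18–20 hours, enter empty zones as undetermined, and return everything to 37 °C until hour 40. From the outset, include a susceptible strain and a meropenem–avibactam disk (10 µg plus 5 µg). If both zones remain empty throughout, drug decay alone is an unlikely explanation for late colonies. If the susceptible strain's zone develops colonies, repeat the run.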